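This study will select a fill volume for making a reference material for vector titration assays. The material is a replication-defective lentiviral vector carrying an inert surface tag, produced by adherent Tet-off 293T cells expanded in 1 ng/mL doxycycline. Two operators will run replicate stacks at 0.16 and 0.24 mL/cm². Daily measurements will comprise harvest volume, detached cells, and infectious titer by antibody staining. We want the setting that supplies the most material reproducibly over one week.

**Induction requirement.** All vessels in the primary analysis will be gently drained and refilled with warm doxycycline-free medium, with no rinse of any kind. Exchanges alone relieve repression at this dose. A customary washout tends to depress cumulative yield and add operator-dependent scatter, probably by unsettling the monolayer, and could obscure an effect of volume. The 24-hour supernatant will be discarded, and daily harvests will run from 48 hours until detachment is substantial.

**Primary outcome.** For each vessel, we will calculate Σ(titer × harvest volume) / growth area. Vessels that finish early will remain in the analysis. We will report the mean and spread by fill volume and operator. Titer alone will not determine the choice, since a larger fill may only dilute the product and an early peak may not last.

**Checks.** Evidence for omitting the rinse comes from a narrow range of cells and conditions. If induction is delayed despite intact layers, we will compare washed and unwashed vessels directly. The chosen volume will be confirmed at production scale.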